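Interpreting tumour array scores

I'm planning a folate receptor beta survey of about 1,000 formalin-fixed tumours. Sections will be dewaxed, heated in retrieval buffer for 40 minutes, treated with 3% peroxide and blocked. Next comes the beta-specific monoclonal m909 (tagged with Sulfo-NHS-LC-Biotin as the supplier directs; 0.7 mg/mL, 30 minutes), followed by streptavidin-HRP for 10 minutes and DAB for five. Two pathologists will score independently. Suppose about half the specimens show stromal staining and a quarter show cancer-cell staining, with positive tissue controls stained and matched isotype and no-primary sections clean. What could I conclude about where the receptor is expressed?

Sulfo-NHS-LC-Biotin couples to accessible amines, mostly lysines scattered over the antibody, and a standard reaction adds only a few biotins per molecule. The bound antibody then recruits streptavidin-HRP, which deposits brown DAB at the site.

Could the tag change what m909 recognises? A biotin in the binding site could weaken binding, but the stained positive controls show that useful activity survives. To give false positives, labelling would have to create an affinity for folate receptor alpha or make the antibody generally sticky. A few biotins on differing lysines are very unlikely to build a new specific binding site, and stickiness from labelling should also appear with a matched, biotinylated isotype, which is clean. The blank no-primary sections also argue against endogenous biotin or peroxidase as the source of the colour.

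You could therefore conclude that folate receptor beta is detectable in the stroma of about half of these tumours and in the cancer cells of about a quarter. It is more often a stromal feature, consistent with its known expression on macrophages, but it is not confined to the stroma. With 1,000 specimens, each overall proportion has a 95% sampling margin of roughly three percentage points. Report the two compartments separately for each tumour type, along with their overlap, staining intensity and the agreement between your pathologists.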